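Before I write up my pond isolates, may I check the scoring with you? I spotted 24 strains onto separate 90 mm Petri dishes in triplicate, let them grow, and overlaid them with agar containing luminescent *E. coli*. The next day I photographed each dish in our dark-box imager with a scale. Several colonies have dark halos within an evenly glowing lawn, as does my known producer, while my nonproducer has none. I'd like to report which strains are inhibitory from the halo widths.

Go ahead and measure the halos. An overlay causes trouble when an instrument reduces a whole microplate well to one number, because survivors glowing around the wall can mask the dead area within. In that situation you would deliver the reporter in broth and require background-level light. Your photographs preserve where the light comes from, so the surviving lawn simply outlines each zone. You have no reason to change format or demand a dark dish.

Use images with matching exposure, calibrate them against the scale, and define the zone edge the same way throughout. Measure the zone and colony along two perpendicular lines, average each pair, and calculate:

Halo width = (zone diameter − colony diameter)/2.

Report the mean and spread across the three dishes alongside both controls, and score strains with a reproducible halo as inhibitory. Look under ordinary light as well, to see whether the dark areas lack growth.

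As with any zone assay, width depends on diffusion as well as activity, so avoid presenting it as a potency ranking.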